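A co-immunoprecipitation that survives RNase A in ordinary lysis buffer can still involve RNA. With overexpressed CERKL in human cells, 100 µg/mL RNase A at 150 mM NaCl leaves PABP, HSP70 and RPS3 bound, yet the same dose at high salt (450–600 mM) reduces binding of all three. Salt alone does not release them, so RNA helps hold them to the bait, at least at high salt. The usual single digest would label all three RNA-independent. One possible explanation is that tight packing shields the RNA until salt loosens the particle. Alternatively, the RNA is cut at 150 mM while salt-sensitive contacts keep the proteins together. Whenever your bait or its partners associate with mRNA and you are about to conclude that RNase made no difference, digest at high salt too.

1. Split one lysate into three pairs of tubes, and adjust the pairs to 150, 450 and 600 mM NaCl before digestion.
2. Add RNase A to 100 µg/mL in one tube of each pair and buffer to the other. Incubate them identically, then immunoprecipitate.
3. Compare the amount of partner per unit of bait with and without RNase at each salt concentration. If a partner drops only with RNase plus high salt, report it as RNA-dependent at high salt. If salt alone removes it, try an intermediate concentration.

The need for both RNase and high salt occurs in whole lysates and cytoskeletal fractions, but not in every complex of the same bait. Its partner eIF3B stays bound after high-salt digestion, as do the other three partners when the bait carries the C125W mutation, while RNase A releases the bait from isolated polysomes even at low salt. For other baits, endogenous complexes or tissues, the same pattern and salt range are not guaranteed, so use 450 and 600 mM as starting points rather than trusting a negative result at 150 mM. If RNase already releases your partner in ordinary buffer, call the association RNA-dependent and stop. If it does not, run the salt series before calling it RNA-independent.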